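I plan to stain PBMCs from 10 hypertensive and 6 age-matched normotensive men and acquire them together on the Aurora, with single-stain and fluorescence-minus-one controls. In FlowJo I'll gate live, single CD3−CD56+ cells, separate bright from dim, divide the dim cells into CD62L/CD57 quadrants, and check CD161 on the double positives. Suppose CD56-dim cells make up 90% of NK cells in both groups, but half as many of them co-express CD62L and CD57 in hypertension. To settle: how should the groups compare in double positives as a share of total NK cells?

Double positives should make up half as large a share of total NK cells in the hypertensive men as in the normotensive men.

Their share of total NK cells is the fraction of NK cells that are CD56-dim multiplied by the fraction of dim cells that co-express CD62L and CD57. The first term is 0.9 in both groups, so it cancels in the comparison and the twofold difference carries through. For illustration, if 20% of dim cells are double positive in controls and 10% in hypertension, the shares of total NK cells will be 18% and 9%. The gap in percentage points shrinks slightly, but the ratio is unchanged.

Could the gating produce a difference of this kind? CD62L is often expressed along a continuum, so the exact percentage depends on where the quadrant line falls. However, the samples will be acquired together, the single stains will support the unmixing, and the fluorescence-minus-one controls will set the same boundaries for everyone. A slightly misplaced line would move both groups in the same direction, and it is unlikely to create or erase a twofold gap.

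The bright cells, which are mostly CD62L-positive and CD57-negative, enter only the denominator and contribute the same 10% in each group. CD161 is examined after the double positives have been gated, so it has no bearing on their frequency.

In FlowJo, I'll export the dim double-positive count for each man and divide it by his live, single CD3−CD56+ count. I'll plot all 16 values and compare the groups with each man as one observation. Individual values will scatter, but the expected hypertensive-to-normotensive ratio is 0.5, whether I express the subset as a share of dim cells or of all NK cells.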